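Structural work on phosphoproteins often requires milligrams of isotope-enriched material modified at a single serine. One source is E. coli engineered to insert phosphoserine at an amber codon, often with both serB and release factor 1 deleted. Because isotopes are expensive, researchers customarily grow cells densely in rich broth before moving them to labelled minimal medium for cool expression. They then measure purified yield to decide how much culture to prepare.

In a host without release factor 1, a full-length chain need not contain phosphoserine, because near-cognate tRNAs also decode amber. High-density labelling can thus give generous yields with as little as 10% phosphoprotein. Instead, dilute a starter a hundredfold into complete labelled medium, induce during exponential growth and express at 25–37°C. The warm end can give roughly 80–90% phosphorylation, though how widely this holds is uncertain. Test your target unlabelled first, and choose conditions by the proportion of purified protein shifted on a Phos-tag gel, treating yield as secondary.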